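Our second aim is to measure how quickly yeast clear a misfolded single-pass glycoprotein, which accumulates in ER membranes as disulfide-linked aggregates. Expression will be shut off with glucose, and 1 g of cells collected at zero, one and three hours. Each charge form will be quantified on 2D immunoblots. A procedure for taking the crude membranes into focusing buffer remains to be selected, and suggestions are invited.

This aim equates disappearance from a gel with disappearance from the cell, for an aggregate that must first be got out of a membrane. The order of handling then matters. If lipid is withdrawn before the chains are unfolded and separated, aggregates can coalesce and become harder to extract, probably because their anchors bind each other.

The authors might naturally adopt an inclusion-body wash with Triton X-100. With this class of protein, that can leave most of the target undissolved by focusing buffer. The amount remaining in the cells would be underestimated, and any difference in loss between time points would distort the clearance rate.

The proposal should specify detergent-free lysis and no wash. Membranes collected at 16,000 × g for 45 minutes should be drained and mixed directly with 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature, then spun again. Because support for this method is qualitative, recovery needs measuring at every time point. Boil the residue in 4% SDS with DTT, blot equal proportions of residue and supernatant, and report the supernatant signal divided by their sum.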